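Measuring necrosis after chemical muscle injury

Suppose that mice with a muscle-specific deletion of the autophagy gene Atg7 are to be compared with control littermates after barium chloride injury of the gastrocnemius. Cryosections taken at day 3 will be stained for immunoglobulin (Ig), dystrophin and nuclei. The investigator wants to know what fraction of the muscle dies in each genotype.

The autophagy defect is a reason to check what Ig uptake means in these animals. In eight-week-old male Atg16L1 hypomorphs, which have reduced autophagy, most tibialis anterior fibres outside a cardiotoxin lesion contain Ig at day 3 while looking otherwise normal. Wild-types lack this zone. Dystrophin is displaced there, as in necrosis, but by day 6 it is back at the sarcolemma and the Ig has gone. Survival is therefore likely, although it is inferred from unmeasured images of separate animals. Whether Atg7 deletion, barium chloride or the gastrocnemius gives the same pattern is an open question. If so, counting all Ig-positive fibres could exaggerate death.

1. Examine complete day-3 sections from every group, since fields centred on the lesion can miss the surrounding zone.
2. Classify an Ig-positive fibre as leaky when its size and outline are normal, its nuclei are peripheral and no infiltrate surrounds it. Continue to count damaged fibres in the infiltrated lesion as necrotic.
3. Do not use internal dystrophin or nNOS to decide between the classes, because both can show it. Include a secondary-only control, as endogenous Ig may contribute to the signal.
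4. If leaky fibres need quantifying, try blind scoring of whole sections, with thresholds taken from each group's uninjured muscle. Give leaky and necrotic percentages separately. This procedure has yet to be validated.
5. Examine the matching region in a second cohort at day 6. Full-sized fibres without Ig, with peripheral nuclei and sarcolemmal dystrophin, support survival.
6. Compare any small, centrally nucleated fibres with those in uninjured mutants, which may already have some. Only an excess suggests replacement, and embryonic myosin staining should confirm it.

Where no normal-looking Ig-positive fibres lie outside the lesion, use the conventional count. Where they do, exclude them from the necrotic total if the region is intact at day 6, and include them if it has been replaced.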